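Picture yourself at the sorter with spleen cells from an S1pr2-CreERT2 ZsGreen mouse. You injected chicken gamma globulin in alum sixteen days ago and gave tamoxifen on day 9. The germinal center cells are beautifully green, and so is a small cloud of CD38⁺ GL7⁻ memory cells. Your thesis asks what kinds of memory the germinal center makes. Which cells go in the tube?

You would like to take the whole cloud, but perhaps half of it never saw a germinal center. Activated B cells can turn on this driver and go straight to memory. Could you label later? They keep doing it throughout the response. Could you demand switching? You would throw away the unswitched half of the real output. Antigen bait? That can favor the very cells you hope to exclude.

So ask each cell how much it has divided. Build the mouse with Vav-tTA and tetO-H2B-mCherry as well, and give doxycycline from day 6 to day 12. The red histone is no longer made, and daughters share out what remains. Follicular cells show you what bright means in that mouse, and germinal center cells show you dim. Green memory cells that are dim for red go in your tube.

Remember that division only stands in for origin, and that not every lab sees the same picture. Sequence both fractions, and make sure the dim one is more mutated.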